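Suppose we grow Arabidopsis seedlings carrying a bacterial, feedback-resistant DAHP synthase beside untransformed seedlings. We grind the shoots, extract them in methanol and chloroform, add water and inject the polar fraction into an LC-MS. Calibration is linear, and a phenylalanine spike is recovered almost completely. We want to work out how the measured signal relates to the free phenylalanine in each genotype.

Let P be the tissue's phenylalanine and A its arogenate. Mild acidity converts a fraction f of arogenate into phenylalanine, so after correcting for losses we measure

M = P + fA.

The inflation is therefore M/P = 1 + f(A/P). With water, f is about 0.5. If A were eight times P, the reading would be fivefold too high. Wild type has little arogenate, so the genotype difference is exaggerated. A spike raises M by the amount added whatever fA is, so recovery looks perfect.

The remedy is to shrink f. Partition each 175 µL of extract with 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. Freeze-dry the upper phase and redissolve it in 80% methanol with 1 mM NaOH. Now f should be at most 0.05.

The spectrometer adds another term by converting surviving arogenate. Remove it by separating the compounds on zwitterionic HILIC and integrating only at phenylalanine's retention time.

Finally, added ¹⁵N-arogenate supplies f through its conversion and A through isotope dilution, giving P = M − fA.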